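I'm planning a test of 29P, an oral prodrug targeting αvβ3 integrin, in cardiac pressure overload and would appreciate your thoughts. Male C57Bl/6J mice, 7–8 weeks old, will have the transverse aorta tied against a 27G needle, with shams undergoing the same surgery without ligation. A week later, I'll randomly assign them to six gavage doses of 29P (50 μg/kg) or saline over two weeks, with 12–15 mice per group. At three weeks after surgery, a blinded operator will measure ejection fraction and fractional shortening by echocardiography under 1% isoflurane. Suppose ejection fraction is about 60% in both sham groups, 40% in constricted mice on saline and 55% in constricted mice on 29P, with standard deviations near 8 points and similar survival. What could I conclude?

There is no echocardiogram before dosing, so could the 29P mice simply have had ineffective constrictions? Band severity varies, but you randomise after surgery, so loose bands should fall into both groups. To average 55% without a drug effect, roughly three-quarters of treated mice would need sham-like function while the saline group largely escaped such failures. That is very unlikely. The 15-point difference is about five standard errors, and similar survival argues against selective loss of sick animals.

You could conclude that 29P, started one week after constriction, substantially preserves systolic function at three weeks in these male mice, without evidently altering ejection fraction in shams.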